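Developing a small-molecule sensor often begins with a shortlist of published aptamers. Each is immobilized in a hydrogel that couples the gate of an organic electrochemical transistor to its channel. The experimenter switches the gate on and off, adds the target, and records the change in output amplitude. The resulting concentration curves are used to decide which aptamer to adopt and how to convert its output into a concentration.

Such curves reflect refolding as well as binding. Compaction or extension of the DNA evidently changes its capacitance, which lets even neutral targets register in dilute aptamer gels at physiological salt. Because temperature shifts the unbound conformations, a response can disappear or change direction while binding continues. Screening at a single temperature may therefore reject a good aptamer or assign the wrong polarity.

A compact screen uses 21, 25 and 35 °C plus the operating temperature, with three gels per candidate and matched nonspecific DNA controls. At each temperature, establish a stable blank amplitude ΔV₀ and add ascending target concentrations for 15 minutes each. Fit the signed difference R = ΔV − ΔV₀ to Rmax·c/(KD + c) wherever it clearly exceeds controls. Here c is free target and KD is apparent.

Sample more closely around nulls and reversals. Prefer an aptamer whose response remains strong and of one sign throughout the intended range, or else thermostat the device away from the null. The evidence is narrow and layer thickness has only been inferred, so confirm silent binding by calorimetry and capacitance changes by impedance.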